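Anyone dyeing virus-like particles might assume that a bright preparation means bright particles. But cells also shed membrane vesicles that purify alongside them, and this minority can take nearly all the dye. Only a measurement that separates the two shows where it went.

Chemists face something similar when they weigh a polyamine coating by burning it off carbon nanotubes. Some tube probably burns too, even at temperatures that bare tubes survive, so the coating seems heavier than it is. Both measurements award one contributor the credit for several.

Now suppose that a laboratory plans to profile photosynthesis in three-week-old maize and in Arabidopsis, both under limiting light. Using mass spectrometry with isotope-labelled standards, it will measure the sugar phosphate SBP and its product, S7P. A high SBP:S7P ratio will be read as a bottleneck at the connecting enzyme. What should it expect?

The SBP peak, like the brightness or the lost weight, is a sum. Photosynthetic SBP corresponds to the particles or coating, and maize happens to have a large counterpart to the vesicles: most of its apparent SBP stays unlabelled when leaves take up ¹³CO₂. Expect a ratio inflated severalfold, suggesting an exaggerated bottleneck beside Arabidopsis, which hasn't shown the problem.

Whether the excess is idle SBP or an indistinguishable compound is unknown, and standards expose neither. The laboratory should follow labelling in its own plants for an hour, then recalculate the ratio using only the share of each compound that labels. Failing that, it should treat the ratio as unvalidated and keep only those conclusions that survive removing SBP.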